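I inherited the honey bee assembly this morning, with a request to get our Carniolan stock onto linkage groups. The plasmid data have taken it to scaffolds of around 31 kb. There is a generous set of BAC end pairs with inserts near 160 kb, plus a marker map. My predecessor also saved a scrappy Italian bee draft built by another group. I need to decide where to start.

Dividing 160 by 31 gives about five, so those pairs would hop over neighbors and braid separate, gap-filled chains through each region. Having lots won't help enough. I need shorter links first.

The Italian draft should cross many of our breaks. I'll anchor our scaffolds uniquely to it and join consecutive ones wherever two pieces of evidence agree, taking order and orientation but leaving its bases behind. BACs come afterward. I only know of support for this in rice, so I'll test collinearity against our markers and watch for excess span.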